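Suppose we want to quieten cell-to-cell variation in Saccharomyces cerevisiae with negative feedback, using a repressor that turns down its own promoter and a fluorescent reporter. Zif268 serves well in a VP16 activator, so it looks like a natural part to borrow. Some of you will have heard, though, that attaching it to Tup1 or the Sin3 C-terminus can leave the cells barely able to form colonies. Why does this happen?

Those fusions can indeed cripple growth, and moderate expression is enough. The leading explanation is that Zif268 also settles at unintended places in the genome, where its partner represses genes that growth depends on. Why Zif268 in particular is less clear: its nine-base site, against nineteen for TetR, could invite stray binding, or the proteins could simply accumulate differently. Put either repression domain on TetR and colonies grow normally. For our feedback loop, then, we choose TetR–Tup1 and give tet operators to the promoters it must control.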